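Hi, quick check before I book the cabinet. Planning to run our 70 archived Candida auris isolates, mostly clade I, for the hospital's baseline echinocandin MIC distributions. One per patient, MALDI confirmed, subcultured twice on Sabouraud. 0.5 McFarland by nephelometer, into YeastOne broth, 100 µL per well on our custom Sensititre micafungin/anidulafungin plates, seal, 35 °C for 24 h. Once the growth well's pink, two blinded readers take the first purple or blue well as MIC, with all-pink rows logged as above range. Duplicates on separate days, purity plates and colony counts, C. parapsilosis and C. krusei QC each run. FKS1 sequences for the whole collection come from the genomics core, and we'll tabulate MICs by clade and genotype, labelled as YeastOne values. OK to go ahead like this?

What could make a well's colour misrepresent the susceptibility of these isolates? We can start with the cells. Some Candida auris strains form clumps, which upset the relationship between turbidity and viable count. That is more characteristic of clade III than clade I, and your colony counts and separate-day duplicates should expose a troublesome inoculum. Two Sabouraud passages give archived cells time to recover, with little opportunity to lose a stable FKS1 mutation.

Next comes the plate. Echinocandins can adsorb to plastic, shifting apparent potency, but we are using a standardized commercial format with QC strains in every run. Caspofungin is the most troublesome drug for variable results and paradoxical growth in this species, and it is absent here. Any regrowth at high concentrations would not move an endpoint taken at the first inhibited well.

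The indicator reports metabolism, so residual activity can leave an inhibited well purple. Insisting on pure blue could inflate the MICs, but accepting purple or blue avoids that. Slow growers could look falsely susceptible at 24 hours, which is why waiting for a pink growth well matters. Sealing limits evaporation and is normal for these plates, while logging all-pink rows as above range keeps highly resistant isolates in the distribution.

Finally, we should consider interpretation. YeastOne values need not match reference broth microdilution, so borrowed cutoffs could misclassify isolates, but you are reporting distributions labelled by method. Sequencing FKS1 across the whole collection lets us see mutants with unexpectedly modest MICs as well as high MICs without a mutation. One isolate per patient prevents repeat sampling from dominating, and although transmission may make many isolates close relatives, that is a real feature of your hospital's baseline.

I am fairly confident that the remaining risks are small and covered by the checks you already have. None of them justifies altering the method for a local, method-specific description of these 70 isolates, so book the cabinet and go ahead as planned.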